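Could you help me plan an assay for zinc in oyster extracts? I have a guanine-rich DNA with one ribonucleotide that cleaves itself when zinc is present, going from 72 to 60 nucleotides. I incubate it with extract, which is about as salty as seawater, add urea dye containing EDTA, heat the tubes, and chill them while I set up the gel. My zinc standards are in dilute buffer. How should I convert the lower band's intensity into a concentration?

Reading those bands against your standards could overstate the zinc. Your extracts bring far more sodium into the dye, and sodium can refold intact guanine-rich DNA within minutes of cooling, despite the urea. The compact form may run where your product does. EDTA does not remove sodium.

Whether your particular strand does this is unknown, so begin there. Put a version without the ribonucleotide through your present procedure with extract. Any fast band it gives is not RNA cleavage. Also label the real probe differently on each side of the cleavage site, and confirm that extract separates the labels into two fragments.

Then treat standards and samples alike. Quench with a twofold excess of EDTA over all divalent metals, counting the oysters' magnesium and calcium. Ethanol-precipitate, rinse with 70% ethanol, and redissolve in 7 M urea and EDTA without added salt. Set up the gel first, give the tubes five minutes at 90 °C, and load immediately without chilling. Only then calculate product over total signal and compare it with salt-matched standards.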